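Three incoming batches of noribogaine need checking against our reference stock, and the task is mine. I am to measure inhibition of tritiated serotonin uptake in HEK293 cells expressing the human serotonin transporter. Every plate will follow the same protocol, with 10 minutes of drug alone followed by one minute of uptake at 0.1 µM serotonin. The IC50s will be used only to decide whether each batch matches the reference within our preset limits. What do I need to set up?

My first thought is whether one serotonin concentration is enough. Noribogaine looks noncompetitive in saturation curves, yet gains about threefold in potency when high serotonin is there for both preincubation and uptake. If I were assigning a mechanism, or carrying an IC50 over to other conditions, I would need low and high substrate, each with and without serotonin preincubation.

But every batch here meets the same serotonin concentration on the same schedule, and the number goes no further than a comparison with the reference. Whatever those conditions do to noribogaine's potency, they do to all four samples. The standard protocol answers the question.

1. I'll prepare the three batches and the reference at the same nominal molarity, accounting for salt form and matching the solvent.

2. I'll make replicate dilution series spanning both plateaus, with the reference on every plate and sample positions varied between runs.

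3. Each plate will include vehicle wells for full uptake and fully blocked wells for background.

4. I'll stagger additions so that every well gets its 10 minutes with drug and one minute with 0.1 µM serotonin, then wash with cold buffer, lyse and count. Consistent dilutions and timing deserve most of my care, since errors there could look like a bad batch.

5. After subtracting background and normalizing to vehicle, I'll fit the curves and check that their slopes and plateaus are comparable.

6. I'll divide each batch's IC50 by that of the reference on its plate, repeat on separate days with fresh dilutions, and calculate the mean ratio and confidence interval on a log scale.

The assay conditions will go on the record beside each ratio. I'll run the protocol as written, accept batches whose intervals fall inside our limits and hold any others for investigation.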